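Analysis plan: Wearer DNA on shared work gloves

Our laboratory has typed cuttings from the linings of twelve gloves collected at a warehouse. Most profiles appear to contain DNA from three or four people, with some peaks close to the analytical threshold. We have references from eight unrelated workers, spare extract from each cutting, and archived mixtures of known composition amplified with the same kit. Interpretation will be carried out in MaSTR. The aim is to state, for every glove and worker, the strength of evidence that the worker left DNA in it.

Most analysts would pick a generous contributor number and tabulate the Simple likelihood ratio (LR), which has been labelled "sub-source". That combination can implicate workers who left nothing. The Simple LR does not track position between loci, so a person can probably collect matches from different components, and a surplus contributor offers more chances to fit. When the count is one too high, expect non-contributors to score above 1, even with good DNA.

Our endpoint will be the Overall LR. Although labelled "sub-sub-source", it addresses whether someone contributed at all. For N unrelated unknown contributors, it equals (1/N) × Σᵢ Πₗ LR(i,l), where i is the worker's position and l is the locus. Each position must explain the entire profile before averaging, so non-contributors generally remain below or near 1.

1. We will verify both definitions in the installed version and write "Overall LR" into the report template.
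2. We will analyse the archived mixtures at their true count, one fewer and one more, recording both LRs for donors and non-contributors. Existing evidence is narrow and does not cover relatives, so the inflation must be measured here.
3. We will test many simulated non-contributors under each model. At most about 1/x should reach an LR of x, and values consistently above 1 will be investigated.
4. We will run every glove at each plausible count and disclose conclusions that differ. Too low a count can exclude real minor or equal donors. Too high a count usually moves a true minor's Overall LR by up to about a hundredfold either way, occasionally much further. A steady result for the main wearer does not confirm the count.
5. We will repeat each run, expecting agreement within roughly tenfold, and reamplify weak extracts, because dropout can shift an LR by many orders of magnitude.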